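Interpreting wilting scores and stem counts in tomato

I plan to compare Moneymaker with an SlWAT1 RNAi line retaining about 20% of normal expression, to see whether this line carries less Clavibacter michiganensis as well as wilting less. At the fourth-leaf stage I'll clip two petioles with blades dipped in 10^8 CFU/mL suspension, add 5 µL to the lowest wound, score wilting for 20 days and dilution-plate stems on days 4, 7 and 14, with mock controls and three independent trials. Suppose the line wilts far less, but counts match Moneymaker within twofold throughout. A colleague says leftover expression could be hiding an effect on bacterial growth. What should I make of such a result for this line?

My first thought is whether the counts could hide a difference by saturating. The 5 µL drop delivers 5 × 10^5 CFU, plus whatever the blades carry, and infected stems level off at roughly 10^9 to 10^10 CFU per gram. That is about 11 to 14 doublings for a gram of stem, or three to seven days at a rough 6 to 12 hours each. Days 7 and 14 may therefore be on the plateau, but day 4 should fall before or near it. Growth just 20% slower would cost about two doublings, or fourfold, by then. I could miss a brief early delay, but hardly a lasting reduction in load. Twofold is also small beside the tenfold or greater drop I'd expect if fewer bacteria explained far less wilting.

Next I consider the leftover expression. A complete knockout might restrict growth where 20% expression does not. But my question concerns this line, and that residual expression is part of what the line is. The knockdown is already enough to change wilting.

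I would conclude that this line wilts much less while carrying essentially the same stem population, which is tolerance under this inoculation. My colleague's point only limits claims about complete loss of SlWAT1, which would need a null mutant.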